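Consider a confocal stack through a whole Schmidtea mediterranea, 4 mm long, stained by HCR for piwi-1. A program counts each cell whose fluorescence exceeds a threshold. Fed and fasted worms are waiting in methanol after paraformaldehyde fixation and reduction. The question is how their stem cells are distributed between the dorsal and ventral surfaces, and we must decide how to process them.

Ignoring false detections, the count at depth z is N(z) × L(z) × B(z). Here N is the true number, L is the fraction labeled, and B is the fraction of labeled cells bright enough to segment. The count reflects anatomy only when both fractions approach one.

An SDS soak raises neither. Proteinase K raises L, but hardly changes brightness, so faint cells still go uncounted. DEEP-Clear S1, despite being designed to remove pigment, substantially raises both. Combining it with protease gains nothing. The procedure follows from this.

1. Raise L and B together. Rehydrate, bleach with formamide/peroxide, and **treat with S1 at 37°C for 30 minutes**. Wash with SSCT, which is 5× SSC plus 0.1% Triton X-100.
2. Label the targets. At 37°C, prehybridize for 30 minutes, then give 10 nM probes two hours. An overnight incubation brings no visible improvement.
3. Raise B further. **Use HCR wash buffer at room temperature**, four times for 30 minutes. Cells end up about three times as bright as with 37°C washes.
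4. Develop the signal. After an SSCT rinse and equilibration in amplification buffer, apply each hairpin at 60 nM overnight at room temperature.
5. Secure it. Wash in SSCT for more than an hour, give ten minutes each in 4% paraformaldehyde and 0.125 M glycine, and rewash.
6. Preserve B. Mount in ProLong Glass for stability, or Fluoromount-G for slightly more signal. **Scale S4 erases the fluorescence**, sending B to zero.

Now test the assumptions. Cool washes could admit false detections, so examine irradiated and no-probe worms. Projections can conceal low L or B, so inspect single deep sections and plot per-cell intensity against z without changing settings. The treatment ranking comes from a single laboratory and does not guarantee accurate counts, so compare the program with manual scoring at your greatest depth.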